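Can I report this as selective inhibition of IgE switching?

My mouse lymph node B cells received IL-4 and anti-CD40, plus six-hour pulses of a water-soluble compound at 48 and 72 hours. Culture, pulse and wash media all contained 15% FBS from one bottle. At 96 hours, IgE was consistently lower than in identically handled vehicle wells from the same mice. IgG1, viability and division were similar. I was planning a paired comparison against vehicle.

Blaming the medium changes would wrongly dismiss your compound's effect. Pulses can lower IgE and spare IgG1 by themselves when they are serum-free, because the cells lose the serum glucocorticoids that support IgE switching. That situation calls for about 100 ng/mL corticosterone or dexamethasone during the pulses.

Your cells had the same serum at every step, so the supply was never interrupted and nothing needs replacing. Go ahead with your paired comparison, treating each mouse as a replicate, and report selective IgE inhibition under these culture conditions.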